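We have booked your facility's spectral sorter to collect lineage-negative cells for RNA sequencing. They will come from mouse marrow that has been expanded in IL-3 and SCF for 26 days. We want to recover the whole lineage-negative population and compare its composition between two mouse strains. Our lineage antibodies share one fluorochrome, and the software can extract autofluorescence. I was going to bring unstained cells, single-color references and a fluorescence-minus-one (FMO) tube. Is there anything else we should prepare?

Please bring an isotype tube for each strain, because we will draw the sort gates from those. Cultures this old are usually rich in mast cells, which take up antibodies nonspecifically. That signal comes from real bound dye, so autofluorescence extraction will not remove it, and your FMO will not show it. An FMO gate would send many lineage-negative mast cells to waste and distort the composition you sequence.

Make each isotype tube with your complete panel, substituting controls of equal concentration, isotype and fluorochrome for the lineage antibodies. Add heparin to the Fc block for both controls and sort samples. Choose the dose beforehand as the lowest that pulls isotype staining toward the FMO while leaving fresh marrow positives bright. Wash well afterward, since heparin can inhibit reverse transcription and PCR.

We will unmix all tubes identically and collect cells below a boundary set just above the dim isotype population. Add FcεRIα so that we can collect mast cells separately. The evidence is qualitative, so book a short pilot to confirm that true positives remain outside the collection gate.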